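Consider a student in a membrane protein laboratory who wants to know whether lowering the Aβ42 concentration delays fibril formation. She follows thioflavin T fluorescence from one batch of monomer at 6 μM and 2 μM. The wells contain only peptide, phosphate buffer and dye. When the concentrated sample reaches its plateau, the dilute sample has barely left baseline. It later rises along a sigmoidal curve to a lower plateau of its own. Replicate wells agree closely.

A hasty verdict that the early low signal conceals abundant fibrils would throw away a sound measurement. That concern arises when an additive might keep dye from binding. Non-ionic amphipol mixed with monomeric Aβ42, for example, can allow extensive fibril growth with little fluorescence, possibly by coating the fibrils. The same polymer keeps oligomers preformed in detergent free of fibrils, and electron microscopy is needed to tell those two dim samples apart.

Here the wells hold only peptide, buffer and dye. There is no additive to cover the fibrils, and a lower plateau is expected from less peptide. The ordinary kinetic analysis applies.

Subtract the buffer and dye blank, then normalize each trace as (F − initial F) / (plateau F − initial F), where F is fluorescence. Read the half-time where the normalized curve crosses 0.5. Report its mean and spread at each concentration, and repeat with a fresh peptide preparation as usual. The student can interpret the longer half-time as delayed fibril formation without adding a check for masking.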